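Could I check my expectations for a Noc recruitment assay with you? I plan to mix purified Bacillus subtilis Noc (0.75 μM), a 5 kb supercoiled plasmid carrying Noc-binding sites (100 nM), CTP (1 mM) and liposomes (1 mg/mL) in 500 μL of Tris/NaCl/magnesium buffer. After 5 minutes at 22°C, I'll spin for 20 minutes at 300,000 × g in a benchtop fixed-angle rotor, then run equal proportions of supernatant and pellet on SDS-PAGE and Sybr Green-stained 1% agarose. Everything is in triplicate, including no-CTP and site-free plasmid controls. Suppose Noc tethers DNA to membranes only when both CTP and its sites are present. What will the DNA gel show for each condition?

Liposome pelleting works for proteins and short DNA duplexes because, at only a few Svedbergs, they mostly stay in solution unless a vesicle carries them down. Your plasmid is about 3.3 MDa and, being supercoiled, sediments at roughly 20 S. At 300,000 × g, it would travel roughly 7 mm in 20 minutes, while the path through 500 μL in a small fixed-angle tube is only about a centimetre.

The lower force near the meniscus and your fairly high DNA concentration, about 0.3 mg/mL, will slow it somewhat. Even so, something like half could pellet without touching a membrane. Your controls would reveal this background but would not remove it. With only seven or eight Noc monomers per plasmid, specific recruitment may also be incomplete, leaving a modest increase on top.

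I therefore expect substantial plasmid in the pellet in every condition, including no CTP and no sites. The complete reaction may show a stronger pellet band and a weaker supernatant band, but you won't get a clean on/off pattern even if your hypothesis is right. First spin the plasmid alone in your buffer to measure the background. Then either float the liposomes through a density gradient, or use sucrose-loaded or multilamellar vesicles that pellet at around 20,000 × g, including a no-liposome control. With that separation, DNA should follow the membranes appreciably only when both CTP and sites are present.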